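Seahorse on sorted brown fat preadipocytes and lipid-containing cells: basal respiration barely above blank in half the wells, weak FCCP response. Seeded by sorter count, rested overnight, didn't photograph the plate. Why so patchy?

My best bet is that the flat wells held very few live, attached cells. Sorter counts overestimate survivors, and lipid-laden cells rupture easily, float and wash away during the medium change.

If you still have the plate, stain with Hoechst and compare nuclei with oxygen consumption. Then check whether failures follow cell type or plate position.

- Sparse wells, mainly in the lipid-containing group, suggest sort damage or poor attachment. Use a 130 µm nozzle at low pressure, avoid the highest side scatter, and collect into serum. Recount live cells and seed about 10,000 to 20,000 per coated 96-format well, allowing 48 hours to recover.
- Bare centres or bad edge wells suggest washing or seeding losses. Remix often, let the plate sit for an hour before incubating, and leave some medium behind at each wash.
- Good monolayers with weak FCCP responses point to dose or fuel. Titrate 0.5 to 4 µM, higher with BSA, in medium containing glucose, pyruvate and glutamine. This alone wouldn't explain blank-level basal rates.

Next time, include unsorted cells, photograph before and after washing, and normalise to nuclei. If the lipid-containing cells still fail, sort only preadipocytes and differentiate them in the Seahorse plate.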